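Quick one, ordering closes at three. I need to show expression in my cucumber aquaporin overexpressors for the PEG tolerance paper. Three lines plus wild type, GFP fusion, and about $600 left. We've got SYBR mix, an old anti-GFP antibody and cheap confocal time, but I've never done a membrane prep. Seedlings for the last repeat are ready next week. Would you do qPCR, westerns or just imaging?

I'd do qPCR plus confocal, and order primers today. That gives you expression levels for all three lines and evidence that the fusion reaches a membrane, without depending on an old antibody and your first membrane prep.

Order two pairs for the aquaporin coding region, one for GFP, and pairs for two published cucumber references that are stable under PEG (EF1α and CACS are good candidates). Aim for 80 to 150 bp products and check against the other aquaporins, which are very similar. The aquaporin primers give fold increase over wild type, which GFP primers can't. Add RNA extraction reagent, DNase and a reverse transcription kit if you lack them. That should fit within $600.

Next week, freeze roots from three or four biological replicates per genotype, with and without PEG, at the dose and timing of your tolerance assay. Even a constitutively driven transcript can fall under stress, so report both levels for each line, using the GFP primers to follow the transgene separately from the native gene. Include no-RT controls and check melt curves and primer efficiency.

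Image young roots at identical settings, with wild type for autofluorescence. For a plasma membrane aquaporin, a few minutes in FM4-64 gives a useful comparison, so add it if money remains.

Freeze spare tissue in case a reviewer wants proof of full-length fusion. You can try that western on a total SDS extract, warmed at 37 °C for 30 minutes, since boiling aggregates aquaporins.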